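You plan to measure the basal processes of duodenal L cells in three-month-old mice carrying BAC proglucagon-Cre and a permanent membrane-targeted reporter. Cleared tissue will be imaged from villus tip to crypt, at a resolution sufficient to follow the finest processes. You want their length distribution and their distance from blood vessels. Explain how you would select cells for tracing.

Model answer: Missing thin processes is the familiar danger, but the stated resolution removes it.

Selecting on fluorescence alone would equate one label with one cell type. Labels are often shared with populations that earlier surveys ignored, whose features then contaminate the description. Smooth muscle actin, for example, identifies activated fibroblasts in mammalian hearts, yet in injured zebrafish hearts it can pick out cells lacking a fibroblast reporter.

Here, any elongated bystander could be traced as an L-cell extension, exaggerating length and perhaps vascular contact. BAC proglucagon-Cre labels just such cells: hormone-negative mesenchymal spindles and strands in the villus core. They appear postnatally, and can apparently produce a phenotype in knockouts.

I would therefore stain for GLP-1, vimentin and α-smooth muscle actin. Chromogranin A, HuC/D and CD45 would leave the strands unexplained. I would survey the lamina propria as a compartment in its own right, classifying labelled cells by location, shape and hormone content, since vimentin also occurs in some L cells. I would trace only processes continuous with a GLP-1-positive epithelial cell body.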